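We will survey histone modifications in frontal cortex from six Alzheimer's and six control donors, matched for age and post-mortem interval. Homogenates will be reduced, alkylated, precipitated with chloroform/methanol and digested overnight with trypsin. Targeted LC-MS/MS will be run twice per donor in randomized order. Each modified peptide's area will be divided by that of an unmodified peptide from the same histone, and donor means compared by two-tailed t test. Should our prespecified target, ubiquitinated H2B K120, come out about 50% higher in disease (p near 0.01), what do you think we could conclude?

Trypsin leaves a diglycine remnant on ubiquitinated K120, giving a peptide suitable for targeted measurement. Could the reference peptide create the difference? That would be a concern if it came from another histone whose abundance or recovery differed in disease. Here both peptides come from H2B, so changes in H2B amount largely cancel. Their different ionization efficiencies apply to both groups and cancel in the fold change. The normalization is appropriate.

Matching addresses age and post-mortem delay, and randomized order guards against instrument drift. Averaging the duplicate runs correctly leaves six independent values per group. Because K120 was prespecified, its p value does not need correcting for the rest of the survey, although the size of the increase will be imprecise with twelve donors.

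You could conclude that the fraction of H2B ubiquitinated at K120 is higher in frontal cortex from these Alzheimer's donors, by roughly half. Report it with a confidence interval as a disease association in whole tissue.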